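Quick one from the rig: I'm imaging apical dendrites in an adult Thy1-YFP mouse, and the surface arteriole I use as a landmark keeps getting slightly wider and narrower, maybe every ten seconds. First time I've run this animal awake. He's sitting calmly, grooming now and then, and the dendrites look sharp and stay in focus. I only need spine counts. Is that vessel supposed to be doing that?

Yes, that's almost certainly vasomotion, the normal rhythmic contraction and relaxation of arteriolar smooth muscle. It runs at around 0.1 Hz, which matches your ten seconds. Many anesthetics dampen it, so it often stands out the first time you image an animal awake. You may also see larger dilations for a few seconds when he grooms or whisks.

It won't affect your spine counts as long as the dendrites stay sharp and in focus, so carry on. The arteriole is still a good landmark, but match it between sessions by its branch points, since its width will vary. Nearby veins change much less and make a handy second reference.

A dendrite directly beneath the vessel may dim slightly with each dilation because the extra blood absorbs light. If that makes thin spines hard to call, take a second stack or choose a segment off to one side.

Grooming is more likely to cost you an image. Save three to five individual frames per plane so you can discard any that moved before registering and averaging, and flip through each stack before leaving the field.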